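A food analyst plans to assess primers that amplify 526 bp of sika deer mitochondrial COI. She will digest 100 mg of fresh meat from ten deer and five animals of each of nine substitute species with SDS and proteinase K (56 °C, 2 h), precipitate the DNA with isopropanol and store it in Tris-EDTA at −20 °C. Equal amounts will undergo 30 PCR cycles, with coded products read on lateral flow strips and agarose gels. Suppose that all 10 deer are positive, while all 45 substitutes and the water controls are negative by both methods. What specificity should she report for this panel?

I want to know whether a mitochondrial DNA molecule from one of the substitute meats reaches the PCR tube in a condition to be copied, since a negative only counts if it does. It starts in fresh muscle, among many copies per cell, with nucleases making limited nicks after slaughter. SDS then dissolves the membranes and denatures those enzymes while proteinase K digests them. Two hours at 56 °C does little harm to the DNA. Pipetting and precipitation may shear it, but generally into pieces many kilobases long, and it then waits frozen with EDTA binding the metals that nucleases need.

For fragmentation to explain the negatives, nearly every copy would have to break within the 526 bp target, in all the samples of a species that would otherwise cross-react. I could expect that in canned or badly decayed meat, but not here. The ten deer extracts go through the same handling and all amplify, which shows that it preserves targets of this length.

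The molecule might also arrive alongside an inhibitor, such as residual SDS or haem. That could spoil an occasional reaction, but I see no reason for it to silence the substitutes while sparing every sample of venison, itself a haem-rich meat. A universal mitochondrial PCR would document amplifiability, though I would expect it to confirm the result. The likeliest reason the molecule goes uncopied is simply that the primers do not match it well enough.

I would have her report 100% specificity on this panel, with 45 of 45 substitutes negative by both strip and gel, and an exact 95% confidence interval of about 92–100%. Water controls stay out of the denominator. She should name the nine species, note that there were five animals of each, and report sensitivity separately as 10 of 10, for fresh meat under these conditions.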